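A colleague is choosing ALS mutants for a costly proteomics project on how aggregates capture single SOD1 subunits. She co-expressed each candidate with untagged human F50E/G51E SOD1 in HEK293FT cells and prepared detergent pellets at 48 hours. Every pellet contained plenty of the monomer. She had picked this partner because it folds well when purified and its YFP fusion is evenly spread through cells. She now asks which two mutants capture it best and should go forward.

Most people would pick the two darkest monomer bands. Yet overexpressed F50E/G51E becomes roughly as insoluble as the aggressive mutant A4V by 48 hours without help, so those bands might reflect no capture at all. Diffuse YFP fluorescence does not establish detergent solubility. Before choosing, she should express the untagged monomer alone under identical conditions and calculate pellet divided by supernatant, beside wild-type and A4V standards. Unless its ratio is near wild type, the shortlist must await comparisons with and without each mutant at 24 and 48 hours, plus independent evidence of association.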